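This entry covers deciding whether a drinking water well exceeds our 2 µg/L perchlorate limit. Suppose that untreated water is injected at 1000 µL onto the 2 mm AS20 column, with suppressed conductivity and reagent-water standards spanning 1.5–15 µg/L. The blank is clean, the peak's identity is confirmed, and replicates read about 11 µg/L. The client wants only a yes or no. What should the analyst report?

1. Note which side of the limit the reading is on. Large injections of untreated water can read low, especially near 1 µg/L. Laboratories' experiences differ, so borderline passes need a spike check.
2. Accept this reading for the decision. It is more than five times the limit, and any lost response would only put the true value higher. Spiking or cleanup would not change the answer.
3. Leave the number uncorrected, since the client needs only the verdict, and report that the well exceeds the limit.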